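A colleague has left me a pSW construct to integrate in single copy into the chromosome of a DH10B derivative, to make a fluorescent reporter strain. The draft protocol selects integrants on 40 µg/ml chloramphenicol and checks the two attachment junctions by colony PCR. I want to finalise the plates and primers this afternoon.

I should select at about 10 µg/ml from the first plate onwards, once I know that this suppresses the parent. DH10B can carry IS10, and stronger selection favours its insertion just upstream of cat, probably by boosting resistance from the lone copy. Junction PCR can miss that change. I will therefore also amplify across the cat promoter, sequence products that are 1.3 kb too long, and keep unaffected clones. Evidence is sparse, but even at the low dose more than half could be affected, so I will screen every candidate.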